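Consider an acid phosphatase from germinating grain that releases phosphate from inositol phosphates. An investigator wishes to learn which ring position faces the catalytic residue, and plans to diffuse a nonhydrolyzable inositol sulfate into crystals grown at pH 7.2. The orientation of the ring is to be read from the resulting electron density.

Choose the soaking pH from inhibition measurements before committing any crystals. The solution that builds the best lattice may support little binding. In the bacterial phytase AppA, inhibition by inositol hexakissulfate is about two orders of magnitude weaker in acetate at pH 5.5 than in glycine at pH 3.0, a likely cause of vacant sites after conventional soaking. Whether a grain enzyme follows suit must be checked.

Determine IC50 at pH 7.2 and at a plausible acidic value, in the presence and absence of the crystallization salt. Use constant substrate and equal ionic strength at the two pH values. For a competitive inhibitor, Ki = IC50/(1 + [S]/Km), where Km is determined separately at each pH.

Mother liquor suffices when it already supports strong inhibition. Otherwise, a reasonable starting soak contains precipitant, concentrated buffer, almost as much ligand as will dissolve and no needless salt. Briefer exposure or gradual acidification is the first thing to try against lost diffraction. Perform both soaking and cryoprotection at the most inhibitory pH the lattice bears, and assign orientation only from omit density for the complete ligand.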